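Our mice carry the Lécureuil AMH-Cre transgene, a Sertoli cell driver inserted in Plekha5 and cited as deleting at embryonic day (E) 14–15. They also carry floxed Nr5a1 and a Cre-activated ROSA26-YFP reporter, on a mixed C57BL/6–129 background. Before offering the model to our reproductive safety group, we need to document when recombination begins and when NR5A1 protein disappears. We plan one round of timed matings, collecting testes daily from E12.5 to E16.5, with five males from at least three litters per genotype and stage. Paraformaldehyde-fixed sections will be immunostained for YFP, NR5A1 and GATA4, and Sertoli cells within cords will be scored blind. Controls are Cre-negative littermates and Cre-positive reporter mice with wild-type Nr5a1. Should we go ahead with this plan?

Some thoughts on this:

Documenting when recombination begins requires a stage at which it has not yet happened. The cited E14–15 makes E12.5 look safely early, but a date when deletion was detected is only an upper limit on its onset. Sertoli cells differentiate around E11.5, and endogenous Amh switches on between then and E12.5. A transgene using an AMH promoter could follow that schedule, although its insertion site and the mixed background could shift it. Because excision is permanent, even a little early Cre leaves an accumulating population of marked cells. YFP also needs hours to become detectable, so positive cells at E12.5 would place recombination before the first collection, with no further matings available to find it.

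Protein loss should come later, as existing NR5A1 and its message must decay or be diluted by division. If excision starts around E12 and clearance takes a day or two, the planned series should capture the disappearance. The reporter and Nr5a1 may recombine at different rates, but staining for both proteins addresses that.

NR5A1 also helps drive Amh, so deletion could turn down Cre itself. That cannot reverse excision or silence ROSA26-driven YFP, and the reporter mice with wild-type Nr5a1 provide an unaffected comparison. I do not see a problem there.

Mutant Sertoli cells might lose their identity or die, leaving unrecombined cells overrepresented. This matters mainly at later stages, after the initial protein loss. GATA4 expression does not depend on NR5A1, and daily sampling with YFP should catch the affected cells before many vanish.

I would go ahead only after adding E11.5 to the same round of matings, with the same genotypes and replication. I think there is a better than even chance that recombination is already visible at E12.5, leaving the present series without a negative baseline, although labs' results on this line's timing are mixed. Since cords are not yet formed at E11.5, those embryos should be sexed by PCR and scored across the GATA4-positive gonad, so that onset can be bracketed from both sides.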